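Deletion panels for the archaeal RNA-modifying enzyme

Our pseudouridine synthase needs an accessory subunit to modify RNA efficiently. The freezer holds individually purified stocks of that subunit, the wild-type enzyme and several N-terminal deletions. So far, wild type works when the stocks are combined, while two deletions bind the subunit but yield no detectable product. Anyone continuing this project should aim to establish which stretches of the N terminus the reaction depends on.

A quick reading would label the missing stretches essential, when the deletions may simply have been damaged by being made alone. A partner can keep newly made enzyme from aggregating, and adding it afterwards may revive only wild type. Binding can survive this damage.

1. Co-express every deletion, and wild type, with the subunit on compatible plasmids. This step matters most, because validating wild type says nothing about what a deletion needs. Tag the C terminus, which all constructs share.
2. Pull on the enzyme's tag and gel filter, so that aggregates are not counted as enzyme. Separate mixed stoichiometries by ion exchange, confirming masses by light scattering if possible.
3. Read both protein amounts against gel standards and equalise enzyme across reactions. Top up the subunit until rates stop climbing, because dilute complexes can fall apart.
4. Test the individually purified enzymes alongside, with and without saturating subunit, to expose any effect of preparation.
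5. Run the subunit by itself and a co-expressed catalytic mutant, since host activities can co-purify.
6. Calculate (deletion initial rate per enzyme)/(wild-type initial rate per enzyme) within each route, to compare like with like. Obtain substrate kinetics wherever there is activity, as rescue may be partial.
7. Classify each stretch using both results. Record it as dispensable in vitro if both preparations work. If only the co-expressed one works, record it as unnecessary for catalysis, with a probable role in assembly or recovery. If neither works, call it probably required, but only if soluble, unaggregated complex formed. Missing subunit points to a binding or folding fault.
8. To check for chaperoning, monitor scattering during slow heating with zero to two equivalents of subunit. Look for delayed aggregation that an unrelated protein, stable at those temperatures, cannot reproduce.

This procedure rests on sparse evidence and an inferred mechanism. A stretch that is dispensable in our assay may still matter in the organism.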